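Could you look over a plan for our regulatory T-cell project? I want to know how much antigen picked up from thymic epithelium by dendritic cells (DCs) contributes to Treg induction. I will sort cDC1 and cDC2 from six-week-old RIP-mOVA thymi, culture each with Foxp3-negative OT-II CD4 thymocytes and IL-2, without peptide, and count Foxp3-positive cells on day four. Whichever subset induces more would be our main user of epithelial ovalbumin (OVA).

Before calling that antigen epithelial, find out whether your DCs could be making it. Expression is supposed to be limited to mature medullary thymic epithelial cells (mTECs), but in RIP-mOVA, ordinary RT-qPCR finds Ova RNA in several medullary antigen-presenting subsets. It might be antisense RNA or real message, and Foxp3 counts cannot tell borrowed OVA from homemade OVA.

Sort mature mTECs alongside both DC subsets and run Ova RT-qPCR. Include no-reverse-transcriptase and nontransgenic controls, plus an epithelial marker to reveal carryover. With clean controls and positive mTECs, OVA-specific induction by transcript-negative DCs shows acquisition, although it does not identify the donor.

If the DCs have more signal than carryover explains, try strand-specific RT-qPCR with a no-primer reverse transcription control, and locate sense Ova by in situ hybridization with cell markers. These tests may leave the matter open.

Unless you exclude sense expression in those DCs, don't credit the Tregs to transferred antigen. If secreted OVA suits your question, move to RIP-OVAhi, where only mature mTECs test positive.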